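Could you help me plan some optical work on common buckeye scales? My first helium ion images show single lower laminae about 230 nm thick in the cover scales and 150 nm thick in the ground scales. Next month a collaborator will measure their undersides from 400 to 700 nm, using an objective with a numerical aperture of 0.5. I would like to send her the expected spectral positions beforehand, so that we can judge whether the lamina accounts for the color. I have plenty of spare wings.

Tell her to expect a cover-scale peak around 505–545 nm and a ground-scale trough around 495–535 nm. Both include an empirical addition of 40–80 nm. The bare film equation gets the shape right but tends to place the features too far toward blue, which could make you wrongly reject the lamina as the source of color.

1. Firm up the thicknesses. Tilt the stage until the visible face flips from upper to lower at the measuring site, which puts you within about 5° of edge-on. Collect twelve or more readings across three scales of each type, and keep the types separate.
2. Compute the ideal spectra. Peaks fall at 2nd·cosθ/(m + ½) and troughs at 2nd·cosθ/m, for index n = 1.56, thickness d, internal angle θ and integer m. At normal incidence, your cover peak is 478 nm and your ground trough is 468 nm.
3. Average over your readings and her illumination cone. The objective takes off about 2.5%, leaving 466 and 456 nm.
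4. Add 40–80 nm to each. This is the largest adjustment, equivalent to 20–25 nm of extra lamina. Its origin is unresolved. Residual tilt is worth only about 1 nm of thickness, and allowing for metal coating enlarges the discrepancy.
5. Use the spare wings to calibrate. The range comes largely from one setup, and experience elsewhere is mixed. Obtain spectra and sections at several thicknesses, fit either a wavelength offset or a thickness offset, and see whether it predicts specimens excluded from the fit.

When the data arrive, a steady redward displacement of this size is no reason to section again. Do investigate mismatched shapes or offsets that jump around. Index-matched oil will suppress the structural color and expose any pigment, while a missing peak may reflect a strong thickness gradient. Keep your conclusions to individual laminae, because wing color also involves pigments and stacking.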